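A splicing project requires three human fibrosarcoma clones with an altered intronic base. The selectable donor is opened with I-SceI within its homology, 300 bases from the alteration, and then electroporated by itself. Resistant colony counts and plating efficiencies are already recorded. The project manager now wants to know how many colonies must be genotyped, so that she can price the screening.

A useful colony must be targeted, with probability t, and retain the edit, with probability r. Screening n colonies yields ntr, so n = 3/(tr). Resistance counts reveal neither factor.

Pre-cutting can reduce colonies roughly threefold and push t toward zero, while a nearby cut lowers r. Instead, deliver circular donor with nuclear-localized I-SceI, placing its site about 1 kb from the alteration. Assuming t = 0.001 and r = 0.6, price 5,000 colonies. Both assumptions have thin support, so update them by genotyping a first batch.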